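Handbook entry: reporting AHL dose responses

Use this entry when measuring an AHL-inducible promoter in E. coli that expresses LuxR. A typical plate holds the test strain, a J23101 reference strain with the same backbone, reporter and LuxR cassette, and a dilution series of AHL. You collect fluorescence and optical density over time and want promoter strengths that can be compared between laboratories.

Dosing both strains alike is customary, but LuxR plus AHL can repress J23101, inflating relative activity severalfold at high doses.

1. Give the reference only solvent, so its LuxR stays inactive.
2. Average S = (dF/dt)/OD over exponential growth, using background-subtracted fluorescence F and optical density OD, to estimate synthesis rates.
3. Divide every test S by that single reference S, so the denominator cannot change with dose.
4. Use dosed reference wells only to check for a drop, because evidence on its size is limited and growth can look normal.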